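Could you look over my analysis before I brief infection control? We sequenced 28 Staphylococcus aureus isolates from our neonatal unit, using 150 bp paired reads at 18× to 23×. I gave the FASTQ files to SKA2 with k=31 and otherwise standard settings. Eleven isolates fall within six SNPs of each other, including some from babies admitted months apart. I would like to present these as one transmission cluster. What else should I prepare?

Rebuild before you brief anyone, because those distances are probably too small. SKA2 requires five sightings of a k-mer by default. At your depth, read ends and quality filtering push many true k-mers below that, and each site must survive in several isolates. An alignment can lose more than half its SNPs, making separate introductions look like one cluster.

Start by running `ska cov` at k=31 on several isolates, including the shallowest. Inspect the fit and find the trough between the error and genome peaks, which is a more sensitive choice than the suggested cutoff. Repeat `ska build` from the FASTQs with that `--min-count`, probably 3.

Next, compare the `ska nk` totals with the roughly 2.8 Mb genome. Low totals suggest dropout, and high ones suggest errors or contamination. Recompute distances, examine each pair's missing sites, and see whether the eleven stay together across thresholds. If membership keeps changing, sequence deeper or map the reads.

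Present the new distances with their depth and threshold, allowing for about a tenth of SNPs missed and an occasional false call.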